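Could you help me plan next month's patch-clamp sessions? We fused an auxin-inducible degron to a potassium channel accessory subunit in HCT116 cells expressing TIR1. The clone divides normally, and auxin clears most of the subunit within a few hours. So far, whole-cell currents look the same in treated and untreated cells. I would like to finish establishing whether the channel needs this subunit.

Most people would patch more treated and untreated cells, but that only sharpens a ratio from which shared defects cancel. Like a TetR-DOZI line kept on its inducer, your untreated clone can grow well while already impaired, here through tagging or auxin-independent degradation.

Spend the sessions recording unmodified parental cells alongside the clone, each with and without auxin. Compare absolute current densities in pA/pF at the same voltage, starting with untreated clone versus parent. If both clone arms are low, their agreement cannot show that the subunit is dispensable. Test that with a knockout.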